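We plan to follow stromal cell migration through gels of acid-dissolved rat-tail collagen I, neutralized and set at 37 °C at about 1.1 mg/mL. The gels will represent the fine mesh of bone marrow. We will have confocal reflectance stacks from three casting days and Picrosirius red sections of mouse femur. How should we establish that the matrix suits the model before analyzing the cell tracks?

A hasty comparison against the whole femur section would reject these gels for having fibers that are too thin. That section includes thick bundles in the bone itself, which the model is not meant to represent.

Ordinary gelation of dilute, acid-dissolved collagen falls short when the target is bundled, as in bone, lung or perimysium. Crowding with 8 kDa polyethylene glycol is then the first thing to try. Our target is marrow, and ordinary gelation already gives a fine, marrow-like mesh.

We will therefore outline the marrow regions before measuring anything, excluding cortical and trabecular bone. We will apply the same ridge-detection analysis to those regions and to the gel images, with both calibrated in micrometers. Fiber width and length will be summarized for each gel and grouped by casting day, so that an unusual batch is visible. These distributions will be reported beside those of marrow.

We will cast the gels by the usual recipe, with no crowding agent, and proceed to the tracks after this routine check.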